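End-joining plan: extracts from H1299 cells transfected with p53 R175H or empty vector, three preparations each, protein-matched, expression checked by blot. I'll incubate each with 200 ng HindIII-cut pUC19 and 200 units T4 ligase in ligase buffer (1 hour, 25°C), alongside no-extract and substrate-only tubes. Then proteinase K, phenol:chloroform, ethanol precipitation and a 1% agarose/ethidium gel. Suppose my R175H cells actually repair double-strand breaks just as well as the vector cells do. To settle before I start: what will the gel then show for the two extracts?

The joining in these tubes will come overwhelmingly from T4 ligase. Two hundred cohesive-end units is a large excess for 200 ng of HindIII-cut plasmid, so ligation should approach completion well within the hour.

Could R175H inhibit the ligase itself and mimic a repair defect? It would have to disable nearly all of the enzyme or cover most of the DNA ends. R175H is a misfolded mutant with impaired DNA binding, it makes up a small fraction of the extract, and there is no good reason to expect it to target a phage ligase. Partial inhibition would barely move this endpoint. Nucleases and phosphatases could lower the yield relative to the no-extract tube, but both extracts should share them.

Substrate alone will give one linear 2.7 kb band, and ligase without extract will convert most of it to circles and multimers. The R175H and vector lanes should look essentially alike, with similar loss of linear monomer and similar ladders of ligated products, within the scatter between preparations.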